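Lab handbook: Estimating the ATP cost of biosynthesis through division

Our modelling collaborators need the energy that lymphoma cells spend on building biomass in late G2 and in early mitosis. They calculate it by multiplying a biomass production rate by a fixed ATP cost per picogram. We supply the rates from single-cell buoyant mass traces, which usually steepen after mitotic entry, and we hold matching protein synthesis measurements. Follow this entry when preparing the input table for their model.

1. Reweigh cells with swelling inhibited, trying 10 µM EIPA alongside vehicle. Solutes gained during mitotic swelling would otherwise be costed as new biomass, even when translation also rises.
2. Verify suppressed swelling and normal G2 growth, because this control has had little validation.
3. Confirm that EIPA leaves O-propargyl-puromycin incorporation unchanged. If it falls, mark the mitotic cost unresolved, since the drug has also reduced synthesis.
4. Otherwise, supply the inhibited rates as net biosynthesis. List the vehicle excess separately as swelling-associated, so that it does not inflate the biosynthetic ATP estimate.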